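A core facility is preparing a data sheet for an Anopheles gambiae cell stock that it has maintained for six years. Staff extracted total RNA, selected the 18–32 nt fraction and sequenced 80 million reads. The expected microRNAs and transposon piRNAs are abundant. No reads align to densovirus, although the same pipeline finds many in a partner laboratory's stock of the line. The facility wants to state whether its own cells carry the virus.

For an infection to produce a read, the virus must make RNA, the host must process that RNA into short pieces, and the library must capture them. Roughly:

Expected viral reads = depth × viral share of captured small RNAs.

That share depends on the amount of viral RNA, its processing and its capture. Good host signals vouch for capture, but say nothing about whether this virus is processed. If processing is essentially zero, infected cells give no reads at any depth. Even degradation fragments can be missing. Stocks of one line can also differ in their response, so the partner's reads do not show that infection would be visible here. Evidence for complete misses is thin and gives no rate, so each stock needs a measurement that bypasses processing.

1. Test the facility's own cells directly. This is the deciding step, and until it is done the sheet should read "undetermined; no viral small RNAs detected."
2. Reverse transcribe total RNA with random primers. Amplify two viral regions and a host ribosomal protein gene, including positive, no-template and no-reverse-transcriptase controls.
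3. Because a densovirus has a DNA genome that can follow RNA through extraction, compare untreated, DNase-treated and RNase-treated aliquots. DNase-resistant signal that requires reverse transcriptase indicates transcripts. RNase-resistant signal indicates DNA, which PCR on extracted DNA can check.
4. Plot any viral small RNAs, such as the partner's, by position and strand, separating 18–23 nt from 24–32 nt. A 21-nt peak on both strands suggests processed double-stranded RNA. Mostly antisense piRNAs from one region may come from an integrated fragment.
5. Require the two amplicons to agree. Integrated fragments also amplify, so if one is suspected, test outside the piRNA-producing segment.
6. List infection and small RNA response separately. A confirmed positive stands despite the empty library, and "virus not detected" requires a controlled negative direct test.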